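Removing committed cells from a blood stem cell preparation relies on surface markers such as CD33 and CD66c. These signal commitment in postnatal marrow, but fetal liver progenitors display them broadly, so depletion there risks discarding stem cells.

Similarly, pink interiors usually identify root nodules housing symbiotic bacteria. Chickpeas given the hormone cytokinin can grow uninfected swellings that also turn pink, inflating infection counts. Each sign is exclusive only under certain conditions.

**Exercise**

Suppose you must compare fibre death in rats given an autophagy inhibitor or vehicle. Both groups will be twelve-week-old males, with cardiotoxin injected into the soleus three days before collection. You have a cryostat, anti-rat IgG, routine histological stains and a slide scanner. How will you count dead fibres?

**Solution**

The treatment changes the tissue being scored, and may give the identifying sign to a second population. Like cytokinin colouring empty swellings, the inhibitor might let IgG into viable fibres, making the drug seem more destructive than it is.

In rats this is only a suspicion. It comes from one autophagy-attenuated mouse line, where injury brings widespread IgG uptake and dystrophin internalisation in fibres that apparently survive. Scan entire sections for positive fibres beyond the lesion. Record those with normal size and shape, peripheral nuclei and no surrounding infiltrate as leaky, separately from infiltrated, necrotic ones. Then examine additional rats around day 6. Full-sized, IgG-negative fibres with peripheral nuclei would support survival, whereas small, centrally nucleated fibres expressing embryonic myosin would indicate replacement.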